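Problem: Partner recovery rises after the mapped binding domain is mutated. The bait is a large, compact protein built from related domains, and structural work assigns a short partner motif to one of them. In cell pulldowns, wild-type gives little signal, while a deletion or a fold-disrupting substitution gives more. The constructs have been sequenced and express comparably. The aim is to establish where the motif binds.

Likely cause: Wild-type may be autoinhibited, with most of its sites hidden. Below saturation, recovery roughly tracks the sum of (accessible fraction / dissociation constant) across sites. Expecting a decrease assumes that the other terms stay fixed, but damaging one domain can enlarge them by more than the term lost.

Action: Check whether the mutation adjoins a known autoinhibitory contact. Next, delete the motif from the partner, which should abolish the gained binding.

To locate other sites, model the motif with each domain in AlphaFold Multimer. Proceed only if known binding and non-binding controls separate, and rank by low interchain predicted aligned error and consistency across the five top models. Test candidates as short fragments beside the mapped domain and a predicted negative. Fragments that dimerise may recruit endogenous protein.

Repeat the full-length comparison at least three times, correcting for captured bait. Ratios to wild-type are unreliable near the tag-only background.

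Interpretation: Additional binding fragments support additional sites without overturning the structure. Opening remains a hypothesis until tested using an independent activating mutation, alone and combined with the deletion.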